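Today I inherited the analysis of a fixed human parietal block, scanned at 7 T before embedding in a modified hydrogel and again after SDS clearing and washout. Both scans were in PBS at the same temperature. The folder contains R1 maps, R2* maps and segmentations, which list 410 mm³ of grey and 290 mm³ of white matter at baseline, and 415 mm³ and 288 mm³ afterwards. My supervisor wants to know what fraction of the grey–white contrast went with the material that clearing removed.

My first question is whether the two scans are comparable. Cleared blocks often swell, up to about threefold in volume, and remain enlarged in PBS. The added water dilutes what is left, making extraction appear responsible for more of the contrast than it was. In that situation I would shrink the block back in 47.5% 2,2′-thiodiethanol and scan it again.

Here, though, grey matter went from 410 to 415 mm³ and white from 290 to 288 mm³. Each is within about one percent of where it began. These scans already match in both volume and buffer, so there is no swelling to undo. Another medium would only add its own relaxation effects.

I'll do the ordinary comparison. For R1 and R2* separately, I'll subtract the grey matter mean from the white matter mean to get C, then report 1 − C(cleared)/C(baseline), with the volumes alongside. I'll label it as contrast lost through clearing, which is what was requested. That covers any iron that left along with the lipids.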